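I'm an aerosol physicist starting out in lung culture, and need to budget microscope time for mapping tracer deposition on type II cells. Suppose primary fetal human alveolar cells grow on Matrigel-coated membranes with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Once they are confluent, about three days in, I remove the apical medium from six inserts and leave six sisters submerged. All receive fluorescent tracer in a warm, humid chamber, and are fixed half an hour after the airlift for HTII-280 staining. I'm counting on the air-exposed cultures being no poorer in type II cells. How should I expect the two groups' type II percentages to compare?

I first wonder whether air exposure could push these cells away from type II identity. Fetal alveolar cells are plastic, and an airlift changes oxygenation, access to growth factors and the build-up of their own secreted signals. Over days, that could alter the mixture of cell types, and I wouldn't assume the direction. Here, however, the groups share their entire history until thirty minutes before fixation. That is far too short for meaningful differentiation or selective proliferation, and any drift during the three days of growth affects both sets.

Could the staining change faster than identity does? HTII-280 marks an apical membrane antigen, so I consider shedding, internalisation or masking by secreted surfactant. An airlift might stimulate some secretion, but I have no good reason to expect it to turn clearly positive cells negative within half an hour. Drying could injure or detach cells quickly, although the warm, humid chamber and remaining basal medium make that unlikely.

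The tracer will reach the groups differently, landing almost directly on one and passing through liquid in the other. That matters for the deposition maps, but shouldn't alter the proportion of type II cells, assuming an ordinary inert tracer in a separate fluorescence channel. Patchy growth and differences between inserts will probably contribute more scatter than the treatment does, and six sisters per group give a reasonable view of that.

I expect essentially the same type II percentage in both groups, with no systematic deficit or enrichment after air exposure. I am quite confident of that comparison, although the recipe alone doesn't tell me the absolute percentage. Go ahead as planned and budget equal microscope time per insert.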